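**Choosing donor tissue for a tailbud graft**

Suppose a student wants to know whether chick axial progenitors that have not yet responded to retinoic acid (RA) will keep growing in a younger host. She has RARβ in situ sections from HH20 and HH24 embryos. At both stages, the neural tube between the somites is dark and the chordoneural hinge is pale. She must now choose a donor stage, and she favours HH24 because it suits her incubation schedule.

Donors should be chosen from a Crabp2 map. RARβ stains the late tailbud weakly despite active RA signalling, and a dark trunk does not establish its sensitivity in the hinge. Crabp2, which carries DR1/DR2 response elements instead of DR5, reveals the missing activity.

Hybridise siblings with an antisense probe verified as Crabp2 rather than Crabp1. On sagittal and transverse sections, score the neural hinge, notochord hinge and mesoderm progenitors individually. The hinge is normally unstained at HH19-22, but its neural part is positive by HH24. The student should therefore favour HH20 and trim away the neighbouring progenitors, which already stain.

Because this pattern rests on limited, qualitative evidence, she should first test it locally. Matched HH19-22 tailbuds are cultured for 24 hours in vehicle, 5 µM RAR and RXR antagonists, or 1-10 µM disulfiram, and then stained together. Signal that fades under inhibition depends on RA. Even so, an unstained hinge shows only that no response was detected, since Crabp2 may also miss some activity.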